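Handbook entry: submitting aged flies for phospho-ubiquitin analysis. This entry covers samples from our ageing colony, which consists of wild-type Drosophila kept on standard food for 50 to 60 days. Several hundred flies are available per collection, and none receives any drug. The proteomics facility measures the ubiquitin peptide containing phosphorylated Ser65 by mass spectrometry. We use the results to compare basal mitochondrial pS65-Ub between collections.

1. Enrich mitochondria from plenty of flies, because the peptide is scarce and needs concentrating. This would be the wrong choice for parkin nulls, where the mark accumulates on grossly damaged organelles that crude fractions largely miss, and whole-fly detergent lysate is required. This colony is wild type, and fractions work for mass spectrometry of aged wild types, so follow the standard preparation below.

2. Homogenise in cold, detergent-free isolation buffer with protease and phosphatase inhibitors. This keeps the organelles intact and protects the modification.

3. Centrifuge at 800–1,000 × g and discard the pellet, which removes cuticle, nuclei and unbroken tissue.

4. Centrifuge the supernatant at 10,000 × g and retain the pellet. This collects the mitochondria and leaves most cytosolic protein behind.

5. Submit equal amounts of protein for digestion and phosphopeptide enrichment, since unmodified peptides would otherwise swamp the target.

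6. Write the exact age on the submission form. The signal climbs as flies get older, so an age gap could be mistaken for another difference between collections.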